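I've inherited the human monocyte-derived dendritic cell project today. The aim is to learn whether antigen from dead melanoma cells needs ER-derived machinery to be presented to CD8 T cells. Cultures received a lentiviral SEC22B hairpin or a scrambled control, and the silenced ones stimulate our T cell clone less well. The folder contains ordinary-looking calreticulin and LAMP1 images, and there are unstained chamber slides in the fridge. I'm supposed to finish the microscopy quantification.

These images come from uneven transduction, so each slide holds a SEC22B dose series. I'll co-stain SEC22B with insulin-regulated aminopeptidase (IRAP) and syntaxin 6, keep confocal settings fixed and unsaturated, and graph both against SEC22B per cell.

My existing stains could miss near-total loss of the storage endosomes these proteins mark. Without IRAP, phagosomes mature faster and cross-presentation suffers even with ER delivery intact. If both signals drop alongside SEC22B, I can't simply credit the ER. The precedent is one hairpin in mouse cells, so I'd confirm any human effect with hairpin-resistant SEC22B.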